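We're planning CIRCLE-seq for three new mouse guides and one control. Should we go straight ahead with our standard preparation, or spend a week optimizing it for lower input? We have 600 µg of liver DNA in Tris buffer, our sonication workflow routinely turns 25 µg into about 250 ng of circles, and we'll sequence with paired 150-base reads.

Any process that discards 99% of its input raises the question of whether the loss is necessary. In CIRCLE-seq it may not be. Sonication possibly harms the ends needed for ligation, and switching to enzymes can make a small biopsy sufficient without further sampling.

That matters when supply multiplied by recovery falls short of what the reactions require. Your recovery is established on your own equipment, and four reactions will use just 100 µg of your 600 µg. A better yield would spare no tissue, and it isn't known to improve off-target detection.

Go ahead with the standard preparation. Sonicate to 300 bp, make circles as usual, and cleave 250 ng per 100 µL with 90 nM each of Cas9 and guide.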